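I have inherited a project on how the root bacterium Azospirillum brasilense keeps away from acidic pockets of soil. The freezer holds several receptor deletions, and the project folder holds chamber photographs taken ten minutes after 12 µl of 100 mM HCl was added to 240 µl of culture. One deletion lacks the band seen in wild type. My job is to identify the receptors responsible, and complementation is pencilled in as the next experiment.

A quick answer from these photographs could credit the wrong receptor. The dose mixes to 100 × 12/252, or 4.8 mM, which may acidify the entire chamber. The deletion might escape a gradient normally and merely fail to band at low pH. Complementation would restore the band in either case. I need to see the immediate response while background pH stays put.

1. I will titrate fresh and spent medium and read off the pH at that dose.
2. I will deliver 25–100 mM HCl through a microinjection needle, starting near 0.4 picoliters per minute into 270 µl. This sustains a local gradient without changing bulk pH. The pressure must be too low to push cells.
3. I will film at 30 frames per second, from five seconds before insertion to 30 seconds after. I am looking for wild type to clear in roughly ten seconds while a motile, nonchemotactic control stays evenly spread.
4. After subtracting background, I will project 0.2-second blocks, count elongated tracks and plot 100 × count / mean count before insertion. With at least three movies per strain, I can test the strain-by-time interaction by repeated-measures ANOVA.
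5. I will test combined deletions alongside singles. Normal escape could conceal redundancy, and faster escape would suggest a modulator.
6. I will mix the acid with an attractant absent from the medium. Sensing cells should gather outside a clear zone, while specifically acid-blind cells should reach the tip.
7. I will dilute the acid to compare thresholds at a 60 µm clearance radius, remembering that cells encounter less than the needle contains. Other acids and concentrated buffers above and below the medium's pH come last, since attraction to base may use different receptors.

The two assays are known to disagree in one species, with bulk acidification the likely but unproven cause, so my movies must settle it here. Even lost escape would not prove direct proton detection.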